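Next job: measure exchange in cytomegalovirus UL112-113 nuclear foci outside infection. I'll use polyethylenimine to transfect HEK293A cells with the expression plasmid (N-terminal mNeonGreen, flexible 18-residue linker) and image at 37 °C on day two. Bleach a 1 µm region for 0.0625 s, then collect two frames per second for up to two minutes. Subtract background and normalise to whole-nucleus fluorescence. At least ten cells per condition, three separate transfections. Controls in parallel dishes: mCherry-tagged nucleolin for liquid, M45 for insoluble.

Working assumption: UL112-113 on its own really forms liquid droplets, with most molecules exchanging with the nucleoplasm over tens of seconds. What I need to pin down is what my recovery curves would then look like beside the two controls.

UL112-113 should drop sharply at the bleach, then climb steeply and level off near its starting intensity, resembling nucleolin and clearly separating from M45. As rough expectations, it should have a half-time of 10–30 seconds and regain about 70–90% of the lost signal within two minutes. Nucleolin should also recover substantially over seconds to tens of seconds, though its rate and plateau need not match. M45 should drop and stay nearly flat, perhaps with a small early rise from soluble protein.

The reason is that recovery comes from fluorescent molecules replacing bleached ones. If most molecules exchange, most of the signal returns, whereas an insoluble aggregate holds its bleached molecules in place. The plateau therefore gives the mobile fraction, and the half-time describes how quickly that fraction is replaced. Where the 1 µm spot covers a whole focus, recovery reports exchange with the nucleoplasm. In a larger focus, internal mixing also contributes and may add a faster early phase.

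Could the acquisition timing distort this picture? Recovery would have to be largely over within the first frame or two, or take many minutes. For exchange over tens of seconds, the 0.0625 s bleach is effectively instantaneous. A 20-second half-time gives 40 frames before half recovery and six half-times within the recording, enough to define both the rise and the plateau. Whole-nucleus normalisation corrects for fading during imaging and for the fluorescence destroyed by the pulse, with whole-cell fluorescence serving that purpose for M45 aggregates in the cytoplasm.

I'll scale each trace from zero just after the bleach to one before it, fit cells individually and summarise by transfection. The overlay should show UL112-113 and nucleolin rising to high plateaus, with M45 remaining close to the bottom.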